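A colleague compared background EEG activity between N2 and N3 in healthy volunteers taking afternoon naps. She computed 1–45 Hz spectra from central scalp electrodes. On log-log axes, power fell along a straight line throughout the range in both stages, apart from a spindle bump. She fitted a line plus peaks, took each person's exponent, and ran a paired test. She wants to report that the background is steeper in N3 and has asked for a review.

Her analysis can stand. A line misleads when the spectrum bends inside the fitted range, as intracranial sleep spectra usually do. There, a lower knee in N3 steepens the line while the exponent above the knee hardly changes, so knee frequency becomes the outcome to test.

These are scalp spectra that run straight in both stages, so there is no bend whose movement could explain the difference. A knee parameter would be poorly constrained. She should keep the paired test and report the exponent difference with its confidence interval and fitting range.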